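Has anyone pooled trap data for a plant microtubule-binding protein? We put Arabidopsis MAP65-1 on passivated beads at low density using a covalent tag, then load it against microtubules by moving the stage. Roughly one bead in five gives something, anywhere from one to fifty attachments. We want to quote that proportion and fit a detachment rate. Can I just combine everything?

Sort by bead before combining anything. A bead with one attachment may have carried MAP65-1 that was merely adsorbed to the passivation layer and came away when you pulled. A covalent tag does not prevent adsorption. For such events, the observed rate is the bond's detachment rate plus the anchor's failure rate.

Your proportion is most at risk. If half the responding beads fired only once, you would overstate activity twofold, although they would contribute little to a histogram dominated by prolific beads.

Recalculate it as beads with two or more distinct loaded attachments divided by all beads tried. Give the one-timers their own tally and omit their durations. Fit only repeaters whose releases are all single steps. Allow enough contact time, about three minutes if repeaters bind twice a minute.

The support for this comes from qualitative work on an actin-binding protein, so test it in your system. Leave the ligand off some beads, passivate them, add the whole tagged MAP65-1, and wash and measure as usual. If they bind repeatedly, tighten your washes or your threshold.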